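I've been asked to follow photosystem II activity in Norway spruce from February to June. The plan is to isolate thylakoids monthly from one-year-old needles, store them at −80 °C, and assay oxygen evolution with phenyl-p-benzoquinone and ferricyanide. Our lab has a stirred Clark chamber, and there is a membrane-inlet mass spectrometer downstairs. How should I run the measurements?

I want the rate at which something is made, but what I can most easily see is how fast it accumulates. Those agree only when nothing removes it. If removal switches on with the same stimulus as production, a baseline taken beforehand won't even hint at it.

Spruce thylakoids do take up oxygen in the light, so readings in air are liable to come out low. In Scots pine, the uptake survives both acceptors and is stronger in early spring. If spruce shares that pattern, I'd report fading consumption as recovering photosystem II.

For pine, the remedy is to start with no oxygen. It needs checking in spruce, but I'll begin there. I'll bubble nitrogen through the closed chamber to zero, add thylakoids in darkness, and bubble for another 8–10 seconds or so to regain zero. Then I'll stop the gas, seal without bubbles and give 60 seconds of light, taking the early slope as a net rate. Matched aliquots in air should read lower if uptake interferes.

Spruce thylakoids can also stick to the electrode membrane. If mine do, I'll move to the spectrometer with 10% H₂¹⁸O, following production mainly at mass 34 and consumption mainly at mass 32.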